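Dear Tomas,

Seeing long nerve branches on an ageing mutant fly's flight muscle, you might pronounce the nerves healthy. You could be quite wrong. The usual stain shows membrane whether or not its synapses survive, and deteriorating branches often grow. You have to stain the synaptic proteins.

A thawed protein sample can mislead too. With a low dose of soap-like additive, its light scattering stops rising, although almost no protein has been rescued. Stopping clumps from enlarging is much easier than preventing them, as centrifugation reveals.

In each, something looks right while a stricter condition goes unmet. That brings me to your experiment.

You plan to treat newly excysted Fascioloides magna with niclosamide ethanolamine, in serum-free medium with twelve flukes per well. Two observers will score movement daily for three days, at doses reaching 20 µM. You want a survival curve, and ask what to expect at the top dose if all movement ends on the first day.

A still fluke is your long branch or steady signal, and death is the stricter condition. A curve drawn from those scores would plunge to zero and could credit the drug with kills it never made.

I can't give a figure for your species, but I suspect survivors. On limited evidence, most Fasciola hepatica juveniles remain viable after three immobile days at such doses, a thousand or more times the motility IC50. How fully or potently a drug stops them doesn't measure killing.

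Label your scores motility inhibition. For survival, take separate wells each day, wash them, and stain with fluorescein diacetate and propidium iodide. Once untreated and killed controls have proved green and red respectively, plot the percentage that are green without red.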